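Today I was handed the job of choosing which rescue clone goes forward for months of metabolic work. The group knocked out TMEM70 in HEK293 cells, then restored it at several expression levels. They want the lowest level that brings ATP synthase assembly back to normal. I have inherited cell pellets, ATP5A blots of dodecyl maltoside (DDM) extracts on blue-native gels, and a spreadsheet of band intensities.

Most people would rank the clones straight from the spreadsheet, perhaps repeating a gel with gentler detergent for reassurance. But that ranking assumes every free F1 head was already free in the cell. Coomassie G-250 can itself pull F1 off Fo, so I could reject a fully rescued clone. A detergent series would carry the same dye through every lane and could not rule this out.

Could I subtract the parental background? No, because the breakage may differ between clones. It has only been described qualitatively, and there is no accepted correction.

So my choice has to rest on high-resolution clear-native PAGE. I will re-extract at matched DDM-to-protein ratios, load with glycerol and Ponceau S, and leave Coomassie out entirely. Mixed micelles of 0.05% deoxycholate and 0.02% DDM in the cathode buffer will provide the charge. After a cold run, I will score each ATP5A lane as holoenzyme, near 610 kDa, over total signal.

I will pick the lowest expresser that repeatedly resembles the parental line, ignoring small differences because the score is semi-quantitative. Running one extract on both systems will help show whether the old blots misled us.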